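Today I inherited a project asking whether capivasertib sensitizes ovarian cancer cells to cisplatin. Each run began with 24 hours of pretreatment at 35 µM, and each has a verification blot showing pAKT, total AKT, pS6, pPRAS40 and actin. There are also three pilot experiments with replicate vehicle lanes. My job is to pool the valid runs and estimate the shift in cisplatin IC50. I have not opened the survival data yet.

Most people would start by dropping runs where total AKT changed. That could bias my IC50 shift, because this pretreatment can itself lower AKT protein. I will instead keep runs with even actin and reduced pS6 and pPRAS40, calculating each as treated band/actin divided by vehicle band/actin. AKT loss will be acceptable but optional. I anticipate higher pAKT, though it falls in some systems, so I will take its direction from the pilots. They will also give me cutoffs beyond vehicle noise, which I will record before looking at survival.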